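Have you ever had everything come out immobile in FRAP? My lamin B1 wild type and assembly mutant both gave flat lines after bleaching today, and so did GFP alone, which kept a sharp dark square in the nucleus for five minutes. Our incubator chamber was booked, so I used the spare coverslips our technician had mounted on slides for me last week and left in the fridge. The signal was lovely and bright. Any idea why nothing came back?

Those cells were almost certainly fixed. Coverslips mounted on slides and stored in the fridge for a week normally are, and fixation crosslinks GFP in place while leaving it bright. Your GFP control gives it away, because in a living nucleus free GFP refills a bleached square within a second or two. Ask your technician how they were prepared, but even unfixed cells wouldn't have survived that storage. Today's curves therefore say nothing about your mutant.

Repeat with live cells in glass-bottom dishes, about 24 to 48 hours after transfection. If the chamber is still booked, use warm, phenol red-free medium with 20 to 25 mM HEPES and keep each dish out for only about 30 minutes. That is fine for a pilot, but book 37 °C for the real comparison, since exchange depends on temperature.

Bleach GFP alone first, imaging as fast as you can. It may recover so quickly that you only see the whole nucleus dim. Then do the lamins in modestly expressing cells, imaging every few seconds initially and every minute or so afterwards. Expect wild-type lamin B1 at the rim to stay nearly flat for tens of minutes even in healthy cells, while an assembly-defective mutant may recover faster. If the mutant stays flat in live cells too, its farnesyl anchor could be holding it, so compare both proteins with the CaaX cysteine changed to serine before calling it normal.

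Keep today's data, as they make a useful immobile control.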